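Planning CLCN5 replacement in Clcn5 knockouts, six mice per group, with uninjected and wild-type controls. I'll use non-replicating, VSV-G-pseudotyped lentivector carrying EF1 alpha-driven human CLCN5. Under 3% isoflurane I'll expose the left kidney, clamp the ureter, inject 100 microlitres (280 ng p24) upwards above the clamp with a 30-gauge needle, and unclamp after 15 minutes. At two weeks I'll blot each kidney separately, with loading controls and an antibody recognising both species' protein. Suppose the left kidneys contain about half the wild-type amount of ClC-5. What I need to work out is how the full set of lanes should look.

Both wild-type kidneys should show a full-strength ClC-5 band at roughly 80–100 kDa, possibly broadened by glycosylation. Injected left kidneys should show a band at about the same position and half the intensity, with some variation between mice. The treated animals' right kidneys should be blank at that position, as should both kidneys from uninjected knockouts. Loading controls should be even throughout.

Retrograde injection holds concentrated vector against the left kidney's epithelium for 15 minutes, and two weeks is ample for integration and EF1 alpha-driven expression. The knockouts have no endogenous protein, so their specific band comes from the transgene.

Could escaped vector put a band in the right kidney? Some leakage into blood is likely, since 100 microlitres exceeds the capacity of a mouse renal pelvis. However, it would be diluted in roughly 2 mL of blood and taken up mainly by liver and spleen. Particles about 100 nm across cannot pass the glomerular filter to reach the tubules, and the vector cannot replicate. A few transduced cells on the right would be far too little to show in a whole-kidney blot, and any uptake by the liver would not alter these lanes.

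Each treated mouse should therefore give a positive left lane beside a negative right lane, with the right kidney serving as its internal control.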